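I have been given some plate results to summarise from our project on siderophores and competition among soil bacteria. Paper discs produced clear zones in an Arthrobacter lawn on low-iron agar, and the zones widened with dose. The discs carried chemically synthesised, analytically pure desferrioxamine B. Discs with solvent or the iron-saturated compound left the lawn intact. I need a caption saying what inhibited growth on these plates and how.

I can write that desferrioxamine B inhibited growth at these doses, and that loss of activity on iron loading supports iron sequestration. Naming a siderophore is risky when the evidence comes from disabling or repressing its pathway in a living producer, since another antimicrobial may disappear with it. These discs held one synthetic compound, so no other bacterial product could be responsible, and the solvent was inactive. I will give the doses, medium and controls in the caption and send it on without further experiments.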